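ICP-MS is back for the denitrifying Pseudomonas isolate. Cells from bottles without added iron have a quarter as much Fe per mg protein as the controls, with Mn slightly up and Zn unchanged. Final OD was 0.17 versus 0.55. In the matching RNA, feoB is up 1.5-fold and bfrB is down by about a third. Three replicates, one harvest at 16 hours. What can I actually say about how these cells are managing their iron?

You can say the cells are iron limited: a quarter of the Fe per mg protein, at about a third of the final OD. That alone doesn't show a starvation response. Unchanged Zn argues against general metal loss.

The RNA is consistent with more ferrous uptake and less storage, but both changes are small and may be within replicate scatter. Slightly higher Mn doesn't establish substitution for iron. At 16 hours the cultures may also differ in growth phase, and the denser controls may be running low on iron themselves, flattening the contrast.

To claim active regulation, sample both during exponential growth, adding PrrF, sodB and phuR if present (siderophore genes can stay flat anaerobically). Then add iron back and resample after 15 to 30 minutes. Rapid reversal would tie the response to iron.

In nitrate-respiring P. aeruginosa, omitting iron can stall growth while barely inducing PrrF. That may not hold for your isolate, so if induction stays weak, check whether the Fe(II)-binding protein calprotectin (10 µM, with 1 mM calcium) induces it in iron-replete medium.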